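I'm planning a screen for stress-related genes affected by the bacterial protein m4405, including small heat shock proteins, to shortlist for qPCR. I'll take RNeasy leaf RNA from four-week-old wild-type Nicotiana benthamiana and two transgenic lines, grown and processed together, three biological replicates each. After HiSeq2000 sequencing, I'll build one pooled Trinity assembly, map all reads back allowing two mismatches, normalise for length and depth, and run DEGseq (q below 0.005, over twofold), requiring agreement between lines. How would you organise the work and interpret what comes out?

Let's draw nine libraries feeding into one assembly and ask which errors could differ by genotype. Small heat shock genes come in similar families, and N. benthamiana is allotetraploid, so Trinity may merge or split copies, while two mismatches permit some cross-mapping. But every sample has the same genetic background, preparation and reference. Length and mapping biases should therefore largely cancel for a given transcript. To invent a twofold change, they would have to act differently on wild type and both lines, which is unlikely. They can still blur which family member changed.

Next we have DEGseq, whose sampling model understates biological variation, making q below 0.005 look stronger than it is. That matters for genes this responsive, since one warm plant could shift a group average. Requiring both lines to agree doesn't cancel an odd wild-type sample, because they share that comparator. Still, growing and processing everything together limits the risk, and we can spot such a sample in the individual counts.

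What else differs besides m4405? The lines carry insertions and presumably a selectable marker. Independent insertions are unlikely to produce the same changes, and a standard marker is an unlikely source of a coordinated heat shock response. An empty-vector line would be useful at follow-up.

So we can run the screen as planned. We harvest matched leaves at the same time of day, confirm m4405 expression, assemble and annotate, group redundant isoforms, and compare each line with wild type. We keep genes passing both thresholds in the same direction in both lines, favouring well-covered ones consistent across plants. Then we run qPCR on fresh plants with copy-specific primers where possible and stable reference genes. A concordant small heat shock protein shift is most likely a real expression difference associated with m4405, whether direct or indirect, and belongs on the shortlist.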